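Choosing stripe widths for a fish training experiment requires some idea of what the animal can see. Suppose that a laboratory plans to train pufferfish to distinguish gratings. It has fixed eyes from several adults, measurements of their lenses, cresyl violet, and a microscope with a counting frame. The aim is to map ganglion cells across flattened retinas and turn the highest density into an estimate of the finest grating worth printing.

A whole-mount count includes only the cells that stained, and staining can fail where cells are most crowded. Thick vitreous can adhere most firmly to the centre and horizontal meridian, where a visual streak lies. Simply staining and counting may therefore break the streak into patches and lower its peak two- to threefold, cutting estimated acuity by roughly 30 to 40 percent. Peripheral densities remain normal, and every retina prepared alike may share the fault.

1. Set aside spare retinas, since several preparations may fail.
2. Clear the vitreous thoroughly without scraping the cell layer. Examine the centre and meridian again, and note anything left.
3. Mount with the ganglion cells uppermost, dry overnight in formalin vapour, and stain.
4. Compare the meridian with the periphery before counting. This step matters most. Truly sparse regions contain well-stained cells set far apart, whereas faint regions supply no data. Replace any retina that is faint over the likely streak or peak, because closer sampling will not reveal unstained cells.
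5. Count roughly 200 sites, aiming for a coefficient of error under 0.1. Resample the peak with the grid size halved.
6. Include displaced amacrine cells if they cannot be distinguished, and state this. In reef fish they lie mostly outside specialised regions, so a uniform deduction tends to understate the peak.
7. Multiply lens radius in millimetres by 2.55 to obtain focal length f. Find a = arctan(1/f) in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.
8. Compare with cone topography and related species, allowing for body size. Shallow reef fish typically fall within 4–27 cycles/degree. If trained fish outperform the estimate, suspect undercounting.

The size of the vitreous effect rests on little evidence, and no removal technique is established as best. Judge yours by how evenly the tissue stains, and accept separate peaks when they recur in clean preparations.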